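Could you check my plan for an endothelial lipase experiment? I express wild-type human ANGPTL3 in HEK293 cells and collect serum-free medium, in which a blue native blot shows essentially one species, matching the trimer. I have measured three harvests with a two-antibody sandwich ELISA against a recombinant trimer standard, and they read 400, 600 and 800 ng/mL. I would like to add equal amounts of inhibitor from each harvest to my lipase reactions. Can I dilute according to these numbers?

Yes, use those numbers. A two-epitope ELISA overstates inhibitory ANGPTL3 when a sample contains abundant monomer, as human serum appears to, because it counts monomers along with active trimers. Your material is culture medium, and your native blot shows that it contains essentially only trimer, like your standard. Total and trimeric concentrations therefore agree, and you need no special assay. Leave the first harvest undiluted, and dilute the others 1.5-fold and twofold in medium from untransfected cells. Use that same medium as your negative control, and run the reactions as planned.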